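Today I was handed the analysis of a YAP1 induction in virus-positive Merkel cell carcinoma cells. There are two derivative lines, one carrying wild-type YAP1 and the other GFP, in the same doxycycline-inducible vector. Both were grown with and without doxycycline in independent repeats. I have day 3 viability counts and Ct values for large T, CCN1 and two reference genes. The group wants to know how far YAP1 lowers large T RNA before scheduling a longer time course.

My first thought is an ordinary relative expression analysis against the comparison line. Is that line a fair baseline?

It would be a poor one if it expressed a TEAD-binding-defective protein, such as YAP1 S94A or WWTR1 F52A. In these cells, those mutants can raise T antigen expression while the wild-type proteins lower it. Dividing by the mutant then counts its rise as extra repression. But my comparison line carries GFP, in the same vector and with the same drug treatment. It has none of YAP1's interaction domains, so I already have a neutral induced control. The direct comparison is right, and I will go ahead.

1. I will check that viability had not fallen at harvest and that both reference genes are stable across conditions.

2. For each sample, I will subtract the mean reference Ct from the target Ct to get ΔCt.

3. Within each line and repeat, I will calculate L = ΔCt(uninduced) − ΔCt(induced). This is the log2 fold change, provided amplification efficiencies are close to 100%.

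4. I will confirm that CCN1 rises in the YAP1 line and stays steady in the GFP line, which would show that the induced YAP1 is working.

5. For large T, I will calculate W = L(YAP1) − L(GFP), which removes the shared effects of doxycycline and induction.

6. I will run a two-sided test on W across the independent repeats and report 2^W with its confidence interval. A W of −1 would mean that the transcript was halved.

I expect roughly a halving, which can miss significance by qPCR, so I will use the variance here to choose replicate numbers for the time course. The group asked only for the size of the decrease, and these two lines are enough to estimate it.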